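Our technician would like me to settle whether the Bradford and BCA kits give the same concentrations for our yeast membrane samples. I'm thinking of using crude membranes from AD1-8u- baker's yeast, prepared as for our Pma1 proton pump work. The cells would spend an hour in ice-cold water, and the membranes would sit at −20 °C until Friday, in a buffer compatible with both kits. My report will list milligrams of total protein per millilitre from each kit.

This handling would worry me if I wanted a rate. Starving AD1-8u- cells in ice-cold water and then storing their crude membranes at −20 °C makes Pma1 undetectable in ATPase assays at pH 7.5.

Here, though, I'm reporting only total protein. Neither kit needs a working enzyme, and both will be reading the same sample, so frozen aliquots are suitable. On Friday I'll thaw them, mix them well, and run replicate dilutions with both kits against the same albumin standards, as planned.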